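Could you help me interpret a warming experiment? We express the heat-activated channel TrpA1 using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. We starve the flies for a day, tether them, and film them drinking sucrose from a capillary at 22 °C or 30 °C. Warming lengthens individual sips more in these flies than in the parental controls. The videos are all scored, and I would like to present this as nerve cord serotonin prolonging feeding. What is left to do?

First establish which cells you activated. This intersection can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons, and warming reaches them too. The SEL cells appear, by position alone, to be sugar-responsive ones, so they could affect sucrose drinking.

Add a reporter to your TrpA1 genotype, co-stain for serotonin, and count both clusters in several brains. Unless they are unlabeled, attribute the longer sips to nerve cord, SEL and PLP neurons together. To credit the cord, remove the brain expression, verify its absence, and show that warming still lengthens sips.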